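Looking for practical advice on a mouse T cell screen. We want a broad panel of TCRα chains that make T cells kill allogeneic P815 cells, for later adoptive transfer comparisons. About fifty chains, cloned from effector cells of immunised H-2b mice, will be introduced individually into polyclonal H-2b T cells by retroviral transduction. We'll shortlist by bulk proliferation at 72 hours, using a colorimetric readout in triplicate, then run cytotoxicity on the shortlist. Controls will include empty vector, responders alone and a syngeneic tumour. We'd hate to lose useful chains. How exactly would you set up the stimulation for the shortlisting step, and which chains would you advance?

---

The usual setup would be transduced cells with growth-arrested P815, advancing whatever gives the highest signal. Polyclonal H-2b cells already respond to H-2d, but empty vector measures that background. Each introduced alpha chain will pair with many endogenous beta chains, so only some cells will gain specificity, which argues for a lenient cutoff. P815 provides weak costimulation, though that matters less for cells already activated for transduction.

That prior activation raises a bigger problem, because these cells may kill from the start. Assuming the colour comes from tetrazolium reduction, it reports the metabolism of everything alive in the well. Irradiated or mitomycin-treated P815 remain metabolically active and can contribute substantially. A good chain could destroy that contribution while adding T cell signal, leaving the total unchanged or even lower. Subtracting P815 alone would overcorrect precisely the best wells, and none of the listed controls would expose this. Advancing low wells too would still miss those where the effects cancel.

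I therefore want stimulators that contribute little colour. Irradiated DBA/2 splenocytes would do, but could miss chains recognising peptides peculiar to P815. Fixed P815 keep their surface peptide and MHC complexes without reducing dye, although they stimulate less well and need some support.

I would use lightly paraformaldehyde-fixed, quenched and thoroughly washed P815, at about one per two responders, with soluble anti-CD28 and low IL-2 in all groups. I would rest the T cells for a day or two after expansion and fix the syngeneic tumour identically. Before screening, I would confirm that this preparation stimulates known P815-reactive effectors.

I would advance every chain whose P815 response over responders alone exceeds that of empty vector, even modestly, without a matching syngeneic response. Since killing and proliferation can diverge, I would also send flat or suppressed responses to one single-ratio killing test before discarding them. I am fairly confident that ranking on living stimulators risks losing strong killers.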